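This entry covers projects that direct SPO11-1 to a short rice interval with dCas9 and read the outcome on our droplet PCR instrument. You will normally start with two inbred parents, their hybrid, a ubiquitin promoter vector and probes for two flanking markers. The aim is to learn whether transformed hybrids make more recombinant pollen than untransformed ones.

1. Clone genomic SPO11-1 with its introns, because an in-frame cDNA fusion can be inactive.
2. Confirm that intact fusion restores fertility to spo11-1 nulls while dCas9 alone does not. Wild-type plants set seed regardless.
3. Include mixed parental pollen in every run. Droplets, like fixed partitions, can yield false recombinants as often as real ones.
4. Using recombinants per genotyped nucleus, report (test − mixture)/(control − mixture) beside the raw ratio, which is biased toward one.
5. Recheck any increase in progeny, because evidence is limited and other labs' outcomes vary.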